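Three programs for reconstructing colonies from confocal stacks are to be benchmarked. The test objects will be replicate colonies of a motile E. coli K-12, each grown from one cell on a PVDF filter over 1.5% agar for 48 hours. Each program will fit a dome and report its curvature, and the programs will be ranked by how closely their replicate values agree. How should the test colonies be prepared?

A hasty ranking would charge the software for real differences between colonies. On filters over agar this hard, at least one motile K-12 strain grows from single cells into asymmetric colonies by 24 hours. Its flagellin deletion, ΔfliC, grows symmetrically and reproducibly.

Write each reported curvature as the true value plus a measurement error. If these are independent,

observed variance = colony variance + measurement variance.

The programs differ only in the last term, so their differences are hard to resolve when colony variance dominates. Adding replicates estimates that variance more precisely without shrinking it. A dome also fits a lopsided colony poorly. We therefore need more regular colonies, and since the asymmetry depends on flagella and persists over hard agar, the remedy is to remove flagellin.

To see whether your line needs this, compare roundness and size in about 20 colonies on your own setup at 24 and 48 hours. Keep the line if they are round and uniform. If not, grow matched ΔfliC colonies alongside and confirm that they are rounder and less variable. A software benchmark has no use for motility, so make ΔfliC the default test strain.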